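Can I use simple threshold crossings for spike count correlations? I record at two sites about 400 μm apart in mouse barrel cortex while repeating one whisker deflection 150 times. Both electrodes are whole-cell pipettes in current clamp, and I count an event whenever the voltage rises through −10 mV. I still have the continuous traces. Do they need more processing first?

Rushing to decorrelate these traces would mix two real membrane potentials. Whitening across channels helps on extracellular arrays, where shared background can carry several electrodes over threshold and inflate correlations. Your recordings are whole-cell, with a detection level tens of millivolts above rest, far beyond that background. Each crossing is that cell's own action potential.

Keep your detector, count spikes in a fixed window after each deflection, and calculate the Pearson correlation across trials. Check for drift in recording quality, and report both firing rates and the window length.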